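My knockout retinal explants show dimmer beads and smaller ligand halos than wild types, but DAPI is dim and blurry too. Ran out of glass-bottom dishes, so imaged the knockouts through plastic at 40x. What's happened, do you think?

The plastic is the likeliest culprit. Most 40x objectives are corrected for a 0.17 mm glass coverslip, whereas a standard dish bottom is about 1 mm thick. The resulting spherical aberration dims and blurs every channel, and halos look smaller because their faint edges sink into the background. A change in ligand spread wouldn't explain the poor DAPI. Since genotype and dish changed together, these images can't yet tell you anything about the knockout.

The quickest check is to image one wild-type explant through glass and then through the same plastic, with identical settings. Spare ligand-soaked beads will do if tissue is short. If plastic reproduces the knockout appearance, you have your explanation.

If the explants are fixed, you can probably rescue them. Mount both genotypes against No. 1.5 coverslips in the same medium and orientation, with spacers to avoid squashing the tissue or shifting the beads. If they are stuck to the plastic, put a coverslip on top and image through that, inverting the dish and trimming its wall if necessary. For live explants, use a water-dipping objective on an upright microscope, or a long-working-distance 40x with its correction collar set to the dish thickness. Failing that, a 10x with a low numerical aperture tolerates plastic much better, though both groups still need matching dishes.

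If the knockouts remain dim through glass, look at the nuclei again. Persistent blur suggests thicker tissue or an explant sitting away from the coverslip, while sharp but faint nuclei suggest a staining difference. If DAPI recovers but the beads and halos don't, repeat with a shared batch of beads to separate uneven loading from a real phenotype.

For the final comparison, subtract background and fit the decay of intensity from the bead edge, since thresholded halo size depends heavily on brightness. I wouldn't rescale the existing images to DAPI, because that won't undo the blur.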